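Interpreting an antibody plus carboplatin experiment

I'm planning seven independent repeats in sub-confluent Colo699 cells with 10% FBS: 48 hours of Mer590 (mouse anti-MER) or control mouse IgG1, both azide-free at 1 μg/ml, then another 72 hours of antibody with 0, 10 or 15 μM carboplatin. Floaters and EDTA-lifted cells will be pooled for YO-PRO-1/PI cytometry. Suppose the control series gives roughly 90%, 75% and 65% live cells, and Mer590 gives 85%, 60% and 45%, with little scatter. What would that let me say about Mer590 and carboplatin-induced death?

Your baseline is five days in mouse IgG1, with no antibody-free arm, so it is worth asking whether the control could itself shift survival or carboplatin sensitivity. To create a false effect, it would have to protect cells from carboplatin substantially, and there is no plausible route to that here. It has no intended target on these cells, it contains no azide, and 1 μg/ml is tiny beside the several mg/ml of protein supplied by the serum. Any general effect of mouse immunoglobulin would also be shared by the Mer590 arm, and 90% viability is what you would expect of a healthy culture. It is the right comparator.

You could say that Mer590 increases carboplatin-induced death in Colo699 cells. It lowers the live fraction by only 5 percentage points alone, but by 15 points at 10 μM and 20 points at 15 μM carboplatin.

That is more than its own small effect explains. Mer590 alone leaves 85/90, or about 94%, of control viability, so independent action predicts roughly 71% and 61% live cells in the combinations, against your 60% and 45%. Pooling floaters with attached cells means that detached, dying cells are counted too.

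Test the antibody-by-carboplatin interaction on log live fractions, with repeat as a blocking factor. With seven tight repeats, the data should support the statement that Mer590 causes little death alone and sensitizes these cells to carboplatin at both doses.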